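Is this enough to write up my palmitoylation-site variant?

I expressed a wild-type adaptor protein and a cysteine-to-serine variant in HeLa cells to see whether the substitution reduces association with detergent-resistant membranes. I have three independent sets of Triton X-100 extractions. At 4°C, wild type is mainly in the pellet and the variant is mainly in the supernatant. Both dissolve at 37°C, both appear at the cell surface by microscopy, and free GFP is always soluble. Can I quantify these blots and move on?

Best answer: Yes, the extractions you have answer your question.

The time to worry is when both proteins pellet in the cold and both dissolve in the warm. Those extremes can make unequal associations look identical, and you would then add a condition around 20°C, tuned on the control, to separate them. Your variant already comes out at 4°C while wild type stays behind. Nothing is masking the difference, so an extra temperature is unnecessary.

Measure the bands on unsaturated exposures, remove background, and work out pellet divided by supernatant for each cold extraction, correcting for any difference in the share of each fraction loaded. Use Welch's t-test on the two sets of ratios and plot the individual replicates.

Show your controls too. Release at 37°C argues against aggregates or cytoskeletal attachment, soluble GFP argues against unlysed cells, and the images show that the variant still reaches the membrane.

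Describe the finding as reduced association with detergent-resistant membranes. Be more cautious about rafts in intact cells, which a lysate reports on only indirectly.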